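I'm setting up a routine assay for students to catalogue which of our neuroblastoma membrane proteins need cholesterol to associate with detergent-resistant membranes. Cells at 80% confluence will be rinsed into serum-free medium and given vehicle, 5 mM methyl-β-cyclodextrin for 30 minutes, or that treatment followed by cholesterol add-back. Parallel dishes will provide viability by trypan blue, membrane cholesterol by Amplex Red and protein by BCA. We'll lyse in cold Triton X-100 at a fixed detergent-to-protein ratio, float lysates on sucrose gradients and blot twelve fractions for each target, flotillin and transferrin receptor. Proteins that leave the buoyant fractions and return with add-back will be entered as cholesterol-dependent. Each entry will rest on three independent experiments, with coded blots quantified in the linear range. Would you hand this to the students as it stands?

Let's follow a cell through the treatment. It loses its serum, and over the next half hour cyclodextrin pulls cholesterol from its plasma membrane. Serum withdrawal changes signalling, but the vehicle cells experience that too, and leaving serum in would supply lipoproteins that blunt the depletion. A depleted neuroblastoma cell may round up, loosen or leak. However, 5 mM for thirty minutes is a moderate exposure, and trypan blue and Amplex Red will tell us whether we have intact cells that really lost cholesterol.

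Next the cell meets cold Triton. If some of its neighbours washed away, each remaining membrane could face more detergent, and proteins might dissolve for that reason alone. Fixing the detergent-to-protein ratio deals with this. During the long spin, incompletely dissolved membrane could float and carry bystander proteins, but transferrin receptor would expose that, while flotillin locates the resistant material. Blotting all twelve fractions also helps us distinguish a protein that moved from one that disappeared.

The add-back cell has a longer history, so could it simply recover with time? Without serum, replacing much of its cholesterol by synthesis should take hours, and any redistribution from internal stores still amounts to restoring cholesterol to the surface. But is cholesterol all that this cell lost? Our entry rule assumes that whatever repairs the membrane must be what was taken from it. That feels safe because cyclodextrin is the standard cholesterol-removing reagent, it often does remove a good deal, and rescue is the classic test of specificity.

Yet cyclodextrin also extracts phosphatidylcholine and sphingolipids, and resistance to Triton reflects how the lipids pack together. Cholesterol tightens that packing, so loading it could compensate for the loss of something else. A protein could then leave and return exactly as our rule requires, without cholesterol loss having displaced it. Since cholesterol is the only lipid we measure, we could not tell these histories apart. Which lipids fall varies between labs, so we have to find out what this exposure does to our own cells.

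I would make two changes. First, measure phosphatidylcholine and sphingolipids in vehicle, treated and add-back membranes in each of the three experiments, using thin-layer chromatography with standards. Express them per milligram of protein, since losing one class inflates the percentages of the others. Second, let those results decide the entry. If only cholesterol falls, and add-back brings it and the protein back to baseline, cholesterol dependence is supported. If other lipids fall too, students should record only that the association is cyclodextrin-sensitive and reversed by cholesterol loading.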